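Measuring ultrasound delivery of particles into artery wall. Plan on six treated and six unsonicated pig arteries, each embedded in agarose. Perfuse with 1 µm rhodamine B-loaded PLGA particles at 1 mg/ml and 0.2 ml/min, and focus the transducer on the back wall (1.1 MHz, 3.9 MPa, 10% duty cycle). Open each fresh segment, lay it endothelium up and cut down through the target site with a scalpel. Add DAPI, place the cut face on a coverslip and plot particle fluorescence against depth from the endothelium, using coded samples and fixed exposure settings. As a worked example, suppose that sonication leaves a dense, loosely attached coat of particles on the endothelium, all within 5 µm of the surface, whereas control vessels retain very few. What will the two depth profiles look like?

Let's follow one particle. When sonication ends, it is sitting loosely on the endothelium among many others. We open the vessel and lay it face up, and some neighbours wash away, but much of the coat remains. Then a scalpel comes down through that coat and travels through the media towards the adventitia. Our particle can ride on the blade or in its film of fluid and be wiped onto the fresh cut face. Adding DAPI and setting that face on a coverslip can spread it further. We then image exactly that surface and call its position penetration depth.

Would enough particles move to matter? The true signal below 5 µm is zero, so even a small fraction of a dense coat would give a visible tail, and each 1 µm particle is bright enough to see individually. Our unsonicated vessels get the same cut, but they have almost nothing to smear, so the artefact doesn't cancel. Coding and fixed exposure simply record it faithfully.

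We might also get rhodamine B leaching from the particles and staining tissue during the wait. That depends on the formulation and would give a diffuse glow, so it is a secondary concern if we count discrete particles.

We should therefore expect the treated profile to show a strong surface peak with a patchy, declining tail into the wall, plausibly tens to hundreds of micrometres as a rough estimate, while the control stays near background with at most a small surface peak. It will look like ultrasound-driven penetration although none occurred. To get the true profile, we should cut from adventitia towards lumen with a clean blade each time, or cryosection with the blade running parallel to the endothelium, and use confocal imaging to count only particles beneath the cut face. An unsonicated vessel given a comparable surface coat and cut the same way will show how much smearing remains.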